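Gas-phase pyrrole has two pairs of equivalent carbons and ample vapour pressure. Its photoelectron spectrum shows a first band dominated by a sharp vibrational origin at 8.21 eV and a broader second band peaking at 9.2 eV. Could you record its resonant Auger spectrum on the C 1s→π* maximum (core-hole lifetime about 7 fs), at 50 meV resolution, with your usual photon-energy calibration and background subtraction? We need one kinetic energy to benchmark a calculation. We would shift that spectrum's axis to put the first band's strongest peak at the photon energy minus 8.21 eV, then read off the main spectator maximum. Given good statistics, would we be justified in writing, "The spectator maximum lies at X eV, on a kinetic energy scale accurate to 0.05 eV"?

The proposed scale rests on energy conservation. An electron leaving the ion in its vibrational ground state has the photon energy minus 8.21 eV, whether it is emitted directly or through participator decay. Ample vapour pressure should provide the signal, and 50 meV resolution can locate a well-defined peak to better than 0.05 eV. What remains to be established is whether the strongest resonant peak belongs to that final level.

In direct photoionization, the molecule passes straight from its neutral geometry to the ion, and the origin dominates. On resonance, it first occupies a core-excited state with an electron in an antibonding orbital, and the nuclei begin to move. Ring vibrations of roughly 0.13 to 0.18 eV have periods of about 23 to 32 fs, so a 7 fs lifetime allows around a quarter of an oscillation. Decay can then favour vibrationally excited levels of the ion. The two inequivalent carbon sites can contribute different distortions, although they do not change the final-state energies.

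The origin thus stays at 8.21 eV binding energy but need not remain the strongest peak. If the maximum moves by just one ring quantum, assigning it to the origin would raise the whole kinetic energy scale by about three times the claimed accuracy. An unresolved envelope of softer modes could also exceed the tolerance. The 1 eV separation from the second band helps identify the electronic state but not the vibrational level, and neither good statistics nor background subtraction would correct the error. The origin might still dominate, but the ordinary photoelectron spectrum cannot establish that.

The sentence is therefore not justified with the proposed alignment. Instead, record the first band below the resonance with unchanged analyser settings and gas conditions, place its sharp origin at that photon energy minus 8.21 eV, and transfer the correction to the resonant spectrum. Quote 0.05 eV only if the combined uncertainty from the absolute photon energy, reference position and drift falls within it.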